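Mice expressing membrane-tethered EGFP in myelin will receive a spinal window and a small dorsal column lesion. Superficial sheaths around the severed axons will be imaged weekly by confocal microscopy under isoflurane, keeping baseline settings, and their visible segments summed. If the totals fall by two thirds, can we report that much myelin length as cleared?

This draft assumes that injured material stays as detectable as it began. Where injury lowers the identifying signal, things still present get written off. Some mutant brain immune cells, for unknown reasons, lose much of the marker used to sort them and risk being discarded. Faded sheath could be omitted here too, exaggerating clearance.

Cortical sheaths can retain dim links after axon loss, seen by two-photon but sometimes missed by confocal, so subtracting gaps probably overestimates loss. I suspect the same in spinal cord.

1. Compare both modes in one session. Missed links should shorten confocal traces only in degenerating sheaths.
2. Collect the series by two-photon at 920 nm, with settings piloted on axonless sheaths.
3. Include dim links when calculating the percentage remaining.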